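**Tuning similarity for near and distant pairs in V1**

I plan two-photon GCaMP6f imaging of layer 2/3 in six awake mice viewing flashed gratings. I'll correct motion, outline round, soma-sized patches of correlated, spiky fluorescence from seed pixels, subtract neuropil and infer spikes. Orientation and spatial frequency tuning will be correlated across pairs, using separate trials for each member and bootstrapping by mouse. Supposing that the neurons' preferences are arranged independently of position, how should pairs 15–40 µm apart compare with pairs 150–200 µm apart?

Your segmentation responds to pixels that brighten together, so it is worth asking whether one neuron could be counted twice. A proximal dendrite shares its soma's activity and could lie 15–40 µm away. Separate trials would not help, because the duplicate would have the same true tuning, and even a few percent of such pairs could create a small excess among neighbours. However, dendrites are roughly 1–3 µm wide and appear as streaks or small dots, whereas you require round patches of soma size, about 10–15 µm across. In-plane dendrites connected to the cell would also tend to join its correlated patch. Duplicates should therefore be too rare to matter much.

The outlines also collect light from neuropil and adjacent cells. If preferences are independent of position, neuropil averages many differently tuned processes and looks much the same at both distances. Subtraction removes most of it, and your separate trials prevent shared moment-to-moment fluctuations from appearing as shared tuning. Direct spillover between somata is mainly a concern for touching cells at the very bottom of your near range. Those form a small part of the bin, since pair numbers grow with separation, so I would expect little effect on its mean.

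Pairs 15–40 µm apart should therefore be about as similar as pairs 150–200 µm apart, giving an essentially flat curve and a near-minus-far difference whose bootstrap interval will usually include zero. Both means may be somewhat positive, because the population shares biases towards certain spatial frequencies and orientations, but that baseline applies at both distances. A clear excess across the near range, consistent between mice, would be evidence against position-independent tuning.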